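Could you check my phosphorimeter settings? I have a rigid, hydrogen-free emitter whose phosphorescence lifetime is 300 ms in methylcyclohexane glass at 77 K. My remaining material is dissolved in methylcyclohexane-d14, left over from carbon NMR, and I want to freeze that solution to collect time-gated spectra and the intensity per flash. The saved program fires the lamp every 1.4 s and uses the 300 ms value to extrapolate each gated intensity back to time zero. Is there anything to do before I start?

Measure the lifetime in that solution first, because both your timing and your extrapolation depend on it. A triplet can live longer in a deuterated glass even when the emitter has no hydrogens.

The observed decay rate is a sum, 1/τ = k_intrinsic + k_matrix. Yours totals only 3.3 s⁻¹, so removing a solvent contribution of around 1 s⁻¹ would be a large change. The saved program would then carry more triplets into the next flash and overcorrect for decay before the gate.

1. Allow provisionally for 1.3 to 1.4 times the old lifetime, or 390 to 420 ms.

2. Make the flash interval at least τ ln(1/r), where r is the surviving fraction you can accept. For 420 ms and 1%, use 2 s. Your present interval would leave nearly 4%.

3. For the first decay curve, be more generous. Flash every 4 s and step the gate delay out to at least 2.1 s, which covers five expected lifetimes. Fit the slow decay with a baseline, excluding lamp scatter and prompt emission.

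4. Put the fitted lifetime into both the interval formula and the extrapolation, I(0) = I(t) exp(t/τ).

5. Double the resulting interval and confirm that the intensity per flash and the lifetime stay the same. If either moves, lengthen the interval and check again.

6. Record the solvent, its deuteration and the temperature beside the result.

The factor in the first step rests on very little evidence and may not carry over to your emitter at 77 K. Solvent C–H vibrations may take up electronic energy more readily than C–D vibrations, but oxygen and glass quality can also shift a lifetime. To find out whether the isotope matters here, degas and freeze samples in both solvents identically and compare their values of 1/τ.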